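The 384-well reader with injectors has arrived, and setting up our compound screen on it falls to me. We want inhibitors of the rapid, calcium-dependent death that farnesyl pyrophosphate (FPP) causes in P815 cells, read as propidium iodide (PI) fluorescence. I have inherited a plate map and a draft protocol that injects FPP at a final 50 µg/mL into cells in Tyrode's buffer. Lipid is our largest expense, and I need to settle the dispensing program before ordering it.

The main decision is what goes in the injector, and it should be calcium. FPP can precipitate in Tyrode's buffer, so part of each dose probably never reaches the cells. A calcium-free reservoir would not help, since the two still meet in the well. If the cells get FPP in saline first, I can expect a response with around three to six times less lipid.

1. I will wash the cells twice in calcium-free PBS and resuspend them in 0.9% NaCl with 2.5 µg/mL PI.
2. I will dispense 40 µL per well, trying 50,000 cells initially, and allow 20–30 minutes with the compounds.
3. I will record baselines near 531 nm excitation and 632 nm emission.
4. I will add 10 µL of 5× FPP in saline, mix, and wait 10 minutes. The traces should remain flat.
5. I will inject 2 µL of 52 mM CaCl₂ to reach 2 mM, then mix. Both additions must follow the same schedule so that every well waits equally long.
6. I will read at once and about every 30 seconds for 60 minutes, dividing each trace by its own baseline.

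The dose response is steep, so my pilot will cover 6, 9, 12, 18 and 30 µg/mL. I will screen at the lowest reproducible dose, probably 12–30 µg/mL.

I need FPP-only and calcium-only wells, which should show no uptake, plus 100 µM triphenylphosphine oxide as a protective control. I will inspect for precipitate and check hits for calcium chelation. Potassium must stay low because high levels delay or block death, and magnesium cannot stand in for calcium.

Order is not proven to explain the whole saving, since saline and Tyrode's differ in several ingredients. I will therefore run both orders in saline before buying the lipid. These doses will not tell us its potency in tissue.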